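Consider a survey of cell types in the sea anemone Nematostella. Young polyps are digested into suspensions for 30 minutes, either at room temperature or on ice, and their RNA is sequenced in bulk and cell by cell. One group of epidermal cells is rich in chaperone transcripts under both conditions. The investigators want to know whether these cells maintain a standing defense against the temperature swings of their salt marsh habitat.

Ignoring decay, write a gene's abundance as N + W after warm digestion and N + C after cold, where N is native RNA and W and C are induced RNA. Subtraction gives W − C, so equality shows only that W = C. Recovering N from the cold sample requires C = 0, but chilled cells can still induce heat shock and cold-specific genes. Evidence for this is confined to one system, so C must be measured here.

Induced RNA is made during digestion, which means a label supplied then can mark it. Add 10 mM 4-thiouridine for those 30 minutes in the dark, replicating each protocol.

Alkylation makes the label read as a T-to-C substitution. For extracted RNA, use 10 mM iodoacetamide, 50% DMSO and 50 mM sodium phosphate for 15 minutes at 50°C. For cells, use 80% methanol fixation, then 10 mM iodoacetamide overnight at room temperature. Quench with DTT before building libraries.

Errors and variants also produce substitutions. Therefore require base quality of at least 20, and exclude bulk positions with more than 25% mismatches or coverage below ten. Then define, for each gene:

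r = conversions / reference T bases sequenced ≈ b + pf

Here b is background, f is the fraction of RNA that is new, and p is the conversion probability per T in new RNA. An unlabeled digest supplies b and shows whether the dose changes expression and needs titrating. Flag genes whose r lies at least five standard deviations above the mean of all genes.

Because f includes routine replacement, a high r alone does not establish induction. Label intact polyps equally long and homogenize them. Genes that stand out only after digestion implicate the procedure, allowing for differences in cell composition. Those high in both may simply turn over fast.

Finally, errors rarely strike one molecule twice. Remove molecules with two or more conversions, recount, and recluster with the same settings, varying the threshold to see whether the epidermal group persists. Since p is well below one, some new molecules remain, so the remainder can still overstate N. Earlier stress, degradation and selective cell loss lie outside this model.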